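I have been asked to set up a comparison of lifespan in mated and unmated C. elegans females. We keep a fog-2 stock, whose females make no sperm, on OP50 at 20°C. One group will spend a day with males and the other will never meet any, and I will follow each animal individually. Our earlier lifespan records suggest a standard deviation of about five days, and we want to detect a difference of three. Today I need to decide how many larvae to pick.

Normally I would calculate the deaths required and add about a tenth for losses, but that allowance comes from self-fertile hermaphrodites and could leave me with half the data I need. Never-mated females can lose over half their number to vulval rupture. Brief mating nearly abolishes rupture, yet even 24 hours with males supplies enough sperm for reproduction to outlast reliable egg laying, so about half die of internal hatching. Drying on the plate wall, which I might have feared in virgins seeking mates, takes very few. I should expect only 40–45% of either group to die of old age.

1. I calculate the age-related deaths needed per group as 16 × (standard deviation / difference)², for 80% power at two-sided 5% significance. Here, 16 × (5/3)² is about 45.
2. I divide by 0.40–0.45, which gives 100–113 females per group. Planning cautiously on a third gives 135. This is the step that changes my numbers most.
3. I allow separately for failed matings. If I provisionally assume that seven in ten succeed, a figure borrowed from hermaphrodites, I need about 162 pairings to get 113 mated females.
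4. I define rupture beforehand as intestine extruding through the vulva, and I log the day and cause of every loss.
5. I tabulate exclusions by cause and group, since equal totals could conceal two differently selected sets of survivors.
6. I report lifespan as conditional on escaping rupture and hatching. Censoring may also be biased, so I repeat the comparison with both events counted as deaths.

These proportions rest on limited evidence, and results from other labs are mixed. Before fixing the numbers, I will run a pilot under our conditions and follow it until the last animal dies, because stopping early could miss late ruptures.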